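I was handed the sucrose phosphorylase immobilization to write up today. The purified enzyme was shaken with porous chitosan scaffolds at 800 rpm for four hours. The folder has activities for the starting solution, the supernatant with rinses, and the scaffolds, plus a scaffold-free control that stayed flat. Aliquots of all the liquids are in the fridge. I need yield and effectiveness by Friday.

Can I equate missing units with bound enzyme? No, because shaking with scaffolds might have inactivated enzyme still in solution, and the flat control only tests shaking alone. I could be out twofold on both numbers.

I therefore need total protein before (P₀) and after (P₁) from those aliquots, blanked against scaffold-shaken buffer, and I must check for precipitate. My yield will be (P₀ − P₁)/P₀. My effectiveness will be scaffold activity/[(P₀ − P₁) × starting U/mg]. Until then, activity gives me only a ceiling on yield and a floor on effectiveness.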